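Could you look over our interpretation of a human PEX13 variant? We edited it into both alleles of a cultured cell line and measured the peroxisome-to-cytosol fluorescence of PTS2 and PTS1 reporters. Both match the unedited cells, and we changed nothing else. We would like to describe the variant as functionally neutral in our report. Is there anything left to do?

Yes, retest with less PEX7, because an excess of this recycled carrier can conceal impaired transport. Titrate a partial knockdown to a level at which unedited cells still import, since depletion targets from yeast may not transfer. Match that level in variant cells by immunoblot and remeasure both reporters. A selective PTS2 deficit in the variant means it matters when carrier is scarce. Separately, fractionate untreated cells, as extra PEX7 in the variant's organelle pellet would suggest trapping. Until then, report only that no defect was detected at native PEX7 abundance.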